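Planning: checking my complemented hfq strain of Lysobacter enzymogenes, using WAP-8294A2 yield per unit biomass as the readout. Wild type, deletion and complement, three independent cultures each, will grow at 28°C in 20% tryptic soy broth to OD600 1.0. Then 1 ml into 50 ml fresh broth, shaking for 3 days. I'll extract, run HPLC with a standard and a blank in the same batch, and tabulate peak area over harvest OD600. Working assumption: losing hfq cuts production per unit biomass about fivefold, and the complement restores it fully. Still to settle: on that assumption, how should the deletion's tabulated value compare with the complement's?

The tabulated value is peak area divided by OD600, so the comparison holds if both measurements mean the same thing in each strain. The compound is identical and the samples share an extraction and HPLC batch, so recovery and detector response should largely cancel, provided the smaller peak is quantifiable.

The denominator deserves more thought. Losing hfq could enlarge the cells, changing the number of cells per OD unit, and that error would not cancel because it affects only the deletion. However, the quantity wanted is yield per biomass. Optical density follows dry mass much more closely than cell number, since larger cells are fewer per unit mass but each scatters more light. Shape changes might leave a bias of roughly tens of percent. A 25% error either way would move a ratio of 0.20 to about 0.16 or 0.27, whereas erasing the difference would require a fivefold error in OD per unit mass, which is implausible.

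The deletion may also grow more slowly or reach a lower final density. Starting from matched precultures and dividing by harvest OD accounts for the amount of biomass, and any effect of growth timing on accumulated product is already contained in the assumed fivefold reduction.

The deletion's tabulated value should therefore be about one fifth of the complement's. With wild type set to 1, the expected entries are about 0.2 for the deletion and 1 for the complement. Raw peak areas may differ by more than fivefold if the deletion also grows less.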